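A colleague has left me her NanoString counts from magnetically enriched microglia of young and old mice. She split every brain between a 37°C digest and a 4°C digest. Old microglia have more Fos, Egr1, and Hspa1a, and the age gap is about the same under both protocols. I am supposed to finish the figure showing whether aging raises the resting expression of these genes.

Old cells might simply react more strongly to isolation. Cold would not rule that out, because it dampens transcription yet can leave a heat shock response and add one of its own. How much this matters in microglia is unknown, so I must measure it before attributing the gap.

The panel cannot tell me when a transcript was made. I need replicate isolations at both ages and temperatures, with 10 mM 4-thiouridine present for 30 minutes away from light, plus unlabeled partners to check background and dose effects. Where feasible, I'll label intact mice of each age equally long and homogenize their brains, remembering that injection stress and other cell types complicate that reference.

After iodoacetamide alkylation, DTT quenching, and sequencing, I'll filter poor bases and likely variants, then calculate T-to-C conversions per reference T for each gene. Rates five or more standard deviations above the gene average get checked against the controls. Labeling that rises only with isolation implicates handling, while labeling in intact brain too may mean fast turnover. For now, my legend will leave the gap's origin open.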